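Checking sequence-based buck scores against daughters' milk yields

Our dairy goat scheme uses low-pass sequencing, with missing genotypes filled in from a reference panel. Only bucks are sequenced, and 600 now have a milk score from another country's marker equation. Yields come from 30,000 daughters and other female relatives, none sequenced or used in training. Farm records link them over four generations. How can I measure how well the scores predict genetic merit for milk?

Best answer: A quick analysis that declares the score completely heritable is likely to understate its accuracy. Shallow reads leave genotypes uncertain, and farm pedigrees contain mistakes, so some score variation will not follow recorded relationships. Without a residual, that noise swells the genetic variance. Expect to lose roughly 30% of the correlation if half the variance is independent noise. This is a theoretical figure, which you can check by fitting with and without the restriction.

Model the score by itself as mean + animal + residual, using the pedigree. With 600 bucks, its heritability may have a standard error of 0.1 or more. A clearly low value calls for reviewing imputation, sample tracking and parentage.

Now fit score and first-lactation yield together by REML, with the usual fixed effects for yield and an unstructured genetic matrix. Estimate both residual variances, starting the score's above zero. Leave out the residual covariance, because no goat has both observations.

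Your accuracy is the genetic covariance over the square root of the product of the genetic variances. Publish it with the score's heritability and their standard errors.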